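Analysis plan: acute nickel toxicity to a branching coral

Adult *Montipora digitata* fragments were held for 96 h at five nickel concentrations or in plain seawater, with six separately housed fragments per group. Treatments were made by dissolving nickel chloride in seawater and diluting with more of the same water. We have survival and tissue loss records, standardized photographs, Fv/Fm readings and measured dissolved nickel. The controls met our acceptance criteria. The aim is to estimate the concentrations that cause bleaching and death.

The standard analysis applies. Hidden stress in controls is a concern when a poorly soluble chemical is delivered in dimethylformamide, which can make this species eject its digestive filaments below the customary 100 µL/L limit while colour, survival and Fv/Fm appear normal. Here the nickel salt went straight into seawater, so no fragment met a carrier, and the seawater group is the right reference.

We will fit bleaching and mortality against measured nickel, report the EC50 and LC50 with 95% intervals, and base our conclusion on the lower value.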